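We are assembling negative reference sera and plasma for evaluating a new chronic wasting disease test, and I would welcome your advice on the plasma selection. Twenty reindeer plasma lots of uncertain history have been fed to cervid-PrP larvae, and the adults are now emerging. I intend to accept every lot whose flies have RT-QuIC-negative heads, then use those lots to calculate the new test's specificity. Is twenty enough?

Fix the acceptance rule first. Infected plasma, unlike brain, can leave fly heads seeding-negative despite hastening climbing loss and death. You could admit infected lots, then count correct detections against the new test's specificity.

Rerun with PrP and driver-matched non-PrP flies, including matched plasma from known infected and uninfected animals. Track survival and fit each vial's climbing slope over age. Exclude lots that cause significantly faster decline than uninfected plasma only in PrP flies. Because this assay's field sensitivity is unknown, accept the remainder only with independent evidence that their donors were uninfected.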